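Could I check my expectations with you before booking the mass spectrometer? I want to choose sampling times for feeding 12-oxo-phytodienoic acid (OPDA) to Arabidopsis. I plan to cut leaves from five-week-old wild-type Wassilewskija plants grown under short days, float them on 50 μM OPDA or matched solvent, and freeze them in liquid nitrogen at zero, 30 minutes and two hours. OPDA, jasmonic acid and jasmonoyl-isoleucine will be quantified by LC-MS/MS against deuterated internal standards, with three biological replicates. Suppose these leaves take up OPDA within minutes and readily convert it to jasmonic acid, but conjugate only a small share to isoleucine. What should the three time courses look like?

Let's draw three pools in a row, with OPDA feeding jasmonic acid and jasmonic acid feeding jasmonoyl-isoleucine. Our bath holds 50 nmol of OPDA per millilitre, so a few millilitres under 100 mg of leaf provide a continuing supply. We therefore needn't expect the precursor to disappear as its products rise.

We should ask how much cutting and floating contribute, since wounding raises jasmonic acid and its conjugate within minutes. Heavily crushed leaves reach roughly several nanomoles of jasmonic acid per gram, whereas a clean petiole cut should give much less across the blade, and that pulse fades. By comparison, converting just 1% of the OPDA in a 3 mL bath would supply 15 nmol per gram to our 100 mg of tissue. With ready uptake and conversion, feeding should dominate, and our solvent leaves show the handling response at each time. That background will matter most for the small jasmonoyl-isoleucine pool.

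We also have OPDA sticking to the leaf surface. This could appreciably inflate the OPDA reading, so we should rinse and blot consistently and call it leaf-associated OPDA. It would not account for a sustained rise in the downstream products.

So we draw OPDA starting at baseline, well above solvent by 30 minutes and still high at two hours. Jasmonic acid starts low, is clearly elevated at 30 minutes, and then climbs further or levels off as its own metabolism catches up. Jasmonoyl-isoleucine rises to a much lower level, roughly a tenth to a hundredth of jasmonic acid, and may flatten or fall by two hours as it is turned over. Solvent leaves should show a smaller, transient bump. Our three times will capture that pattern, so we can book the instrument, freezing the zero samples immediately on cutting. We only need an extra point at five to ten minutes if we want to see OPDA rise before its products.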